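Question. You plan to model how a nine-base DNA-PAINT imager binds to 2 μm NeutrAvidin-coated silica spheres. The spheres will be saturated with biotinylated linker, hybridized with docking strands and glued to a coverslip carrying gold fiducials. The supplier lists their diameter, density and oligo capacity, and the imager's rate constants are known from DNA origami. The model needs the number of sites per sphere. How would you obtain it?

Model answer. Drift is the obvious concern, but the fiducials allow it to be corrected.

The harder matter is that the model needs sites that a probe can use, on a surface filled to its limit and built in layers. A capacity says how much of the first layer fits. It doesn't establish that the next layer assembles, or that a probe can get to it, and a bulk assay counts reachable and unreachable molecules alike.

Here the layers are linker and docking strand, and the probe is the imager. Using the listed capacity could therefore make the model greatly overpredict binding, and the misfit might be blamed on the rate constants.

On 1 μm streptavidin beads prepared this way, DNA-PAINT can find only hundreds of sites, about a thousandth of capacity. Crowding is an untested explanation, and the evidence covers one product, so for silica this is a suspicion to settle by counting.

I would image whole spheres with inclined illumination and an astigmatic lens. For an on-rate of 10⁶ M⁻¹ s⁻¹, 500 pM imager for 30 minutes gives about one event per site, and I would dilute if spots overlapped. After merging consecutive localizations into events, I would simulate spheres with different site numbers and invert that relation for each sphere. Half the movie should give the same count. That distribution goes into the model, together with the origami on-rate used to obtain it.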